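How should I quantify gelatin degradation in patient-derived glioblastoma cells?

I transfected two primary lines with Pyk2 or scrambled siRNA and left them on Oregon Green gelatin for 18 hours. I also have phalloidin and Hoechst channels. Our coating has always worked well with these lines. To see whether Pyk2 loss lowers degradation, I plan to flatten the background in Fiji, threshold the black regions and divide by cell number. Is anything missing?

Best answer: Check for torn gelatin before you flatten anything. Pyk2-depleted glioblastoma cells can drag and split a coating that tolerates control cells. Real digestion may occupy well under one percent of a field per cell, so one rip can rival the entire signal and make inhibition look like stimulation.

Have someone blind the files, then view raw gelatin with phalloidin for both siRNAs in both lines. Treat rimless dots near actin puncta as likely digestion, and clean-edged holes against bright folds as likely tears, even outside cells. Trace the tears and folds, and keep them out of background correction and measurement. Only then set a single threshold and divide degraded area by the nuclei in the usable regions.

Also give the percentage of cells with puncta over digested spots, the torn area and the share of cells dropped. Compare results with and without exclusion across repeats, as you may be dropping your strongest knockdowns.

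The evidence behind these cues is only qualitative. A GM6001 repeat should remove most digestion but spare tears. Call any inseparable condition unquantifiable.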